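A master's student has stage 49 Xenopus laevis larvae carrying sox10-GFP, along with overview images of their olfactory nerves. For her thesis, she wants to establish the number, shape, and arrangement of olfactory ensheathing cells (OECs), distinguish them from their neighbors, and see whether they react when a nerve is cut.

**1. Which label should her census rely on, and why?**

She should use vimentin, which reveals roughly 300 fusiform, bipolar cells throughout each nerve. Even with anti-GFP, her reporter will probably show only a few round, mainly superficial cells. These might be precursors or reflect a transgene that departs from endogenous Sox10. She should document them as "sox10-GFP-positive cells" with an overview, close-ups, and cross-sections.

**2. How should she find and classify the cells?**

She labels axons by nasal electroporation of fluorescent dextran and, about three days later, fixes for one hour. She incubates 300 µm horizontal slices with vimentin antibody (1:250) for two nights at 4°C and stains nuclei. She then reslices full-thickness stacks at anterior, middle, and posterior levels, checking that stained processes enclose axon-filled spaces.

Classification combines marker, shape, depth, and abundance. Fibronectin marks a few dozen flat putative fibroblasts encasing the whole nerve. The mpeg1-GFP reporter marks a handful of rounded surface macrophages, which resemble the sox10-GFP cells.

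Because vimentin shows only cytoskeleton, she electroporates single cells with dextran for complete outlines. She should expect deeper bipolar cells and shorter, superficial sheet-like cells of unconfirmed identity.

**3. How should she measure the injury response, and what limits her conclusions?**

She transects one nerve, stains for phosphorylated ribosomal protein S6, and crops out the bulb, whose neurons stain regardless. She divides the cut nerve's summed, background-subtracted signal by the intact nerve's. She can expect about 1 without injury, a variable peak near 5 at 24 hours, and near-baseline values by 48 hours. All four populations respond, so this signal cannot identify OECs.

Her OECs remain putative, since vimentin also labels bulb radial glia and possibly fibroblasts. The evidence is limited and other labs' results are mixed, so she should verify the marker patterns in pilot stacks.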